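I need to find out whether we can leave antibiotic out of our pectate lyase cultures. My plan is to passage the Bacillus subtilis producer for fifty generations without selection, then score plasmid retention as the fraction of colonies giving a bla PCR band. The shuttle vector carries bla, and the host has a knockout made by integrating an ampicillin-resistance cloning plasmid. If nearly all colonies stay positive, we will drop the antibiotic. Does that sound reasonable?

Your assay could report full retention after complete plasmid loss, because a host built that way can carry chromosomal bla. Test untransformed cells first, and change primers if they amplify.

Resistance or insert PCR alone won't fix this, since the vector may recombine into shared sequence and persist there. Before and after passaging, miniprep several lysozyme-treated clones and check uncut and digested DNA against the original for free plasmid and all its fragments. Keep the antibiotic until both the host-negative primers and those gels support retention.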